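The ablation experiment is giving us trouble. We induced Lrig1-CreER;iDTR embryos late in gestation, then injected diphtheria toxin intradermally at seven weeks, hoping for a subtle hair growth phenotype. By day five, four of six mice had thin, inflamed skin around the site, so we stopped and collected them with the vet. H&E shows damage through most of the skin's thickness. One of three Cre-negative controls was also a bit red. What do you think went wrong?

Most likely you ablated much more than the upper dermal fibroblasts. Lrig1 is also expressed in developing epidermis and follicles, including the future junctional zone and sebaceous gland, so their descendants would carry the receptor too. Killing them could breach the barrier and inflame the whole thickness of the skin.

Three other things may have contributed:

- You may have killed deep fibroblasts directly. Efficient Lrig1-CreER induction around E16.5 also marks dermal sheath and reticular fibroblasts. How many carry the receptor depends on your recombination efficiency, so check the lower dermis when you stain.
- The toxin dose may be too high or the preparation contaminated with endotoxin. The red Cre-negative mouse hints at this, although the worse damage in Cre-positives suggests mostly receptor-dependent killing. Recheck the dilution and that mouse's genotype, and use fresh single-use aliquots.
- The injections may be injuring the skin, particularly if repeated at one site. Use about 20 µl through a 30G or finer needle, and clip a couple of days beforehand without depilatory cream.

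Start with the blocks you have. Stain for the receptor (human HB-EGF) with K14 and PDGFRα, ideally in skin away from the injection, and for cleaved caspase-3 at the lesion edge. Receptor in follicles, epidermis or reticular fibroblasts would support overly broad ablation. An Ai14 animal induced at the same age and dose is a useful cross-check, though it may recombine more readily than iDTR.

Next, agree a small pilot with the vet, trying single doses of roughly a thirtieth, a tenth and a third of your current amount. Include Cre-negative mice given toxin and Cre-positive mice given saline. Collect at 24 to 48 hours, before inflammation obscures which cells died first. Redness with saline implicates technique, while redness in Cre-negatives with quiet saline sites implicates the toxin. Weigh daily and examine the gut, since Lrig1 also marks intestinal stem cells and local toxin can spread.

If epithelium dies at every dose that removes fibroblasts, titration won't rescue this design. You would need a fibroblast-restricted driver such as Pdgfra-CreER with local induction, accepting broader dermal targeting, or grafts combining your dermal cells with wild-type epidermis. Any recombined reticular cells in those grafts would still die. I wouldn't interpret hair growth in this cohort, because injury itself can trigger anagen.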